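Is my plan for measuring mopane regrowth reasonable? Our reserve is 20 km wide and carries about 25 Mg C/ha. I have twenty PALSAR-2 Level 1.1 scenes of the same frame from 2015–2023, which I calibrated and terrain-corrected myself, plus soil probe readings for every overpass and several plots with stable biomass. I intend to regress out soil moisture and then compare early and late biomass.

A quick subtraction would mistake wetter ground in the later images for regrowth, so keep your moisture correction. Your plan is reasonable.

That correction becomes unreliable with ready-made annual mosaics. They join paths from different dates, and their stripes may follow moisture only weakly, probably partly because the provider has adjusted them. There you would calculate change for all early–late year pairs and downweight years involved in outlying path combinations. But you processed individual scenes of one frame yourself. Nobody has balanced their brightness against neighbouring paths, and you have no path combinations to screen.

At your stable plots, fit backscatter against probe moisture, allowing each plot its own intercept. Then calculate corrected backscatter = observed backscatter − slope × (moisture − reference moisture), using one reference throughout. Check whether the slope differs with woody cover, since open stands expose more soil.

Average the corrected scenes for each period in linear power, convert to biomass, subtract, and divide by the years between mean dates. Finally, confirm that stable plots withheld from the fit show little change and no remaining trend with moisture.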